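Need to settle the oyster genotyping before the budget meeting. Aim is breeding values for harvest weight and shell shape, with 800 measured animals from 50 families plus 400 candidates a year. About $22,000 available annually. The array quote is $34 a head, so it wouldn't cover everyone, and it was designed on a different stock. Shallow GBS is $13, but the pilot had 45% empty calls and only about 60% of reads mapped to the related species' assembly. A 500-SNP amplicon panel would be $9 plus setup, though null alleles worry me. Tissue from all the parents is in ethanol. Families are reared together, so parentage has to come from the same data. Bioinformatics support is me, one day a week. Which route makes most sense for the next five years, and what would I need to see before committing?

I'd use the amplicon panel on all offspring and genotype the parents densely. Assuming 1,200 offspring and up to 100 parents a year, that is $10,800 plus $3,400 for parents on the array, leaving $7,800 for setup, extractions and repeats. Five hundred good SNPs will resolve parentage and should capture much of the genomic gain, because siblings share long chromosome segments. Fixed markers also suit your one day a week, whereas GBS would cost $15,600 and need the most analysis.

Start with the parents. Check DNA quality and try about 24 on the array. If several thousand SNPs are polymorphic and cluster cleanly, run the rest and design from those. Otherwise, sequence the parents for discovery, which also reveals the primer site variants behind many null alleles. Screen 650 to 700 well-spread SNPs with minor allele frequency above 0.2, expecting to discard some.

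Before committing, run the parents and about 150 offspring, with 20 duplicates and known crosses if available. I'd want call rates above 95%, duplicate agreement near 99%, at least 95% assigned unambiguously to a parent pair, and Mendelian errors under 1 to 2% at retained loci. Drop markers where parents and offspring repeatedly appear as opposite homozygotes, the signature of nulls. Get setup costs, minimum orders and turnaround in writing.

Use GBLUP on the panel directly, and check at first harvest that it beats pedigree BLUP and predicts differences within families. Imputation can wait for a linkage map, since the related assembly may misorder markers. Keep measuring the candidates' siblings every generation, archive tissue, and budget for a panel refresh around year three.

If setup is too expensive or the pilot fails, my fallback is GBS with fewer loci at greater depth, assembled de novo. The array for everyone only becomes competitive at around $18 a head.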